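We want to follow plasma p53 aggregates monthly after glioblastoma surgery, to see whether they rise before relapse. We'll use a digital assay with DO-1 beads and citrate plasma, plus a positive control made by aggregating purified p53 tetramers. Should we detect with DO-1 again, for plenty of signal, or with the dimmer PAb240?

Best answer: Notice that your protein is an oligomer to begin with. Binding the same site on both sides of a sandwich screens out single chains, but normal complexes can get through, and changes in a rare abnormal form are then lost in their contribution.

DO-1 detection reads high even in people without tumours, probably because of native p53 dimers and tetramers. A real rise in aggregates could look like a nearly flat line, and you would dismiss the marker.

I'd take PAb240. It recognises a site exposed by unfolding and separates patients from controls far better, although whether it anticipates relapse is still for you to find out. Don't judge by your positive control, because recombinant aggregates flatter DO-1. Try both biotinylated detectors at 0.3 µg/mL on at least ten preoperative patients and ten identically collected controls, and start the monthly series with the one that distinguishes them while keeping controls near the blank.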